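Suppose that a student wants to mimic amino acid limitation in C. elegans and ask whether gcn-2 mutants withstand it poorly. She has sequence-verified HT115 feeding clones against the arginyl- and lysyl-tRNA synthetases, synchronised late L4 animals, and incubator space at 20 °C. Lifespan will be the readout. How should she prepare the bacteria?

Her preparation will determine how much of a vital activity survives. This matters in any test of tolerance, because compensation probably works against partial loss and fails against severe loss. If her bacteria silence either synthetase too thoroughly, wild type will die alongside the mutant, and gcn-2 will appear to contribute nothing.

She should therefore titrate for partial knockdown. With the arginyl clone, the customary 1 mM IPTG obscures a difference that 0.25 mM exposes. The lysyl clone remains harsh even at 0.25 mM, so each needs its own pilot.

She should grow the clones overnight with 50 µg/mL ampicillin and 10 µg/mL tetracycline, subculture with ampicillin alone, and induce at 0.1, 0.25 and 1 mM for three hours. Density should be fixed, and plate IPTG matched initially. Both genotypes can then be compared, with equally induced empty-vector controls, at whichever dose costs wild type roughly 15–20% of its lifespan, going below 0.1 mM if necessary.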